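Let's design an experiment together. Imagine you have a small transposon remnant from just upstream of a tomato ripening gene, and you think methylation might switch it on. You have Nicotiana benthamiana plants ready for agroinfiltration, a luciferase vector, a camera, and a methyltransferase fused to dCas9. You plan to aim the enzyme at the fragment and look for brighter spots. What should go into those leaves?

Put in targeted dCas9-TET1cd alongside your methyltransferase, so that you remove methylation as well as add it. In these leaves, a reporter that gets no noticeably brighter with a methyltransferase can get much dimmer with TET1. Look only for brightening, and you could discard a correct hypothesis.

Why the lopsided response? Perhaps the leaf has already supplied all the methylation the element can use, or perhaps it supplies some and the fusion is too feeble to add more. We know the pattern from one methylation-activated Arabidopsis element, so for your tomato fragment, assume you don't know the starting state.

Now for the build. Your fragment goes before a 35S minimal promoter and luciferase, and the same construct carries UBQ1-driven dCas9-TET1cd and one guide. Try three guides separately, left, middle and right, because that choice can make or break the response. Include a scrambled guide, dCas9 alone, and a methylation-independent element like LAP1. Above all, include dead TET1cd, which separates catalysis from a protein simply sitting there. Infiltrate, spray on luciferin, image, and compare active with dead enzyme for each guide.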